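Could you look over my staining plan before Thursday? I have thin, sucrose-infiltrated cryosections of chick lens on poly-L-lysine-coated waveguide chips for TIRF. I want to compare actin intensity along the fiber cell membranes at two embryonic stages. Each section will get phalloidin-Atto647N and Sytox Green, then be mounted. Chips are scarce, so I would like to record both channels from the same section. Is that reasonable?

Go ahead and put both stains on one section. Separate chips are called for when phalloidin is paired with a CellMask membrane dye, which leaves bright deposits on the waveguide. Your only other label is nuclear, and that combines cleanly. Atto647N itself is no reason to change plans. Wash out the sucrose thoroughly, apply phalloidin at about 1:100 in PBS for 15 minutes, then Sytox Green at 1:500 for 10 minutes, washing twice after each. Mount, confirm that actin follows the cell outlines, and image both stages with identical settings.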